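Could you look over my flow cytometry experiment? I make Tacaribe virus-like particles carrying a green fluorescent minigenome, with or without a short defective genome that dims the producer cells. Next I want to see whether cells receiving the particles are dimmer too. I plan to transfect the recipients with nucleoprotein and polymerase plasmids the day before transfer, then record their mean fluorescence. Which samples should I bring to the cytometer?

Bring untransfected recipients as your main samples. Extra nucleoprotein and polymerase can conceal interference, probably by easing competition for those proteins, and changing the detector cannot undo that.

Divide each supernatant between untransfected and helper-transfected cells. Within each group, subtract autofluorescence and divide the signal with the defective genome by the signal without it. A reduction confined to untransfected cells points to masked carryover.

Their control fluorescence must clearly exceed that from polymerase-free producers' supernatant and decline with dilution. If it is too faint, try nanoluciferase before resorting to helpers.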